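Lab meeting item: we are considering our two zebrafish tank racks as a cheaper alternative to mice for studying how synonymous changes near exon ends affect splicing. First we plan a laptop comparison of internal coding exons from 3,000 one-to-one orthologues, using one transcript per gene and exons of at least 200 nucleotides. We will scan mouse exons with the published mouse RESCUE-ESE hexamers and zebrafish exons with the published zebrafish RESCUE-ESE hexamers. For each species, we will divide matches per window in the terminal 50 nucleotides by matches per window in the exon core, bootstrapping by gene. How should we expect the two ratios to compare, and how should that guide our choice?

My first expectation is that both ratios will sit modestly above one, since splicing enhancers tend to concentrate near vertebrate exon ends. Both species have long introns and use conserved SR proteins, so I have no firm reason to predict which will be higher.

What could separate them? One-to-one orthologues limit differences in gene content, one transcript avoids repeated counting, and bootstrapping by gene handles related exons. The length cutoff leaves at least 100 nucleotides of core. It selects unusually long exons, but does so in both species.

The larger difficulty is that I change the motif list whenever I change the animal. Each RESCUE-ESE set was inferred from its own genome, using enrichment in exons over introns and near weak over strong splice sites. The lists therefore reflect base composition and statistical power as well as protein recognition. Dividing by the core cancels a uniform difference in match frequency, so list size alone doesn't worry me. It doesn't cancel differences in where particular motifs occur. If one list is richer in A-rich words, and exon ends are more A-rich than cores, that list gives a higher ratio even on identical exons. Amino acid and codon composition can create such gradients, and the bootstrap would only put a narrow interval around the bias.

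A lower zebrafish ratio could thus reflect the list, while equal ratios could conceal a real difference. Even a clean ratio measures motif placement, which is some distance from how often a synonymous change disrupts splicing.

As planned, I see a substantial risk of choosing an animal on an artefact, so I wouldn't let these two numbers decide. I'll scan both species with both lists and compare each result with synonymous shuffles that preserve the protein and codon usage. Excess enrichment at zebrafish exon ends under both lists would justify piloting the fish, while a ranking that changes with the list would give me no grounds to prefer mice.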